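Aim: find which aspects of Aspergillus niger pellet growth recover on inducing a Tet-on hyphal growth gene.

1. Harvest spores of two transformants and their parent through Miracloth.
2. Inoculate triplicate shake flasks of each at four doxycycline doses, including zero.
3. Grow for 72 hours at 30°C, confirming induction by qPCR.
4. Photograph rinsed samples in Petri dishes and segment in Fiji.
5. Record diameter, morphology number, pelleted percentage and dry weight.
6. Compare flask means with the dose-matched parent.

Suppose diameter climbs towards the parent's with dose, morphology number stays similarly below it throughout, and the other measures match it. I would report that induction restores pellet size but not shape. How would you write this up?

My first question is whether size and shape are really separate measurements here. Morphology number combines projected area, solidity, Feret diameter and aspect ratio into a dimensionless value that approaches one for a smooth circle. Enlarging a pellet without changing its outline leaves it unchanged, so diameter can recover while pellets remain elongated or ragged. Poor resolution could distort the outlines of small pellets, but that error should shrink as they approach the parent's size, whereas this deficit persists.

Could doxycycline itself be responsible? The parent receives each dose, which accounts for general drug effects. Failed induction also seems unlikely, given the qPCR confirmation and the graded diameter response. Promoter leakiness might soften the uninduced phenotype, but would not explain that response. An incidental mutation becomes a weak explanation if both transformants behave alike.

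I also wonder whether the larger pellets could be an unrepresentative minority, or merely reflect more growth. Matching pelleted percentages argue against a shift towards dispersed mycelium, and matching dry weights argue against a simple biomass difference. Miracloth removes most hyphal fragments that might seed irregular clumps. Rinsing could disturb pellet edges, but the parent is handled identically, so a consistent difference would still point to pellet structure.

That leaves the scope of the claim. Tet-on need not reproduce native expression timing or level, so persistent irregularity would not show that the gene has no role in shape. But does a flat score even show that shape stayed the same? For roughly elliptical pellets, morphology number depends on solidity divided by aspect ratio, so equal proportional falls in the two cancel. A hyphal growth gene could plausibly move both. Pellets might grow rounder while longer hyphae emerge unevenly from the surface and lower solidity. Both changes would reflect recovery, yet the score would register neither. I cannot tell whether that happens here, but the recorded measures cannot exclude it, and the aim is to say which aspects recover.

I would hold back "but not shape". From the existing images, I would plot aspect ratio and solidity separately against dose, using flask means beside the matched parent, and inspect pellet edges to see whether low solidity reflects healthy outgrowth, damage or poor segmentation. If aspect ratio approaches the parent's, I would report partial shape rescue along with size. I would report size-only rescue only if neither the components nor the edges show recovery.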